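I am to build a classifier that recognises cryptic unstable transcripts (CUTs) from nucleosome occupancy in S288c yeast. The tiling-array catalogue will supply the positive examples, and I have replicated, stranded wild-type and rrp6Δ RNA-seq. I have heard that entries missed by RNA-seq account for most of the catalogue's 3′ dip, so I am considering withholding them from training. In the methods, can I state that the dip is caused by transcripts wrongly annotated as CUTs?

I can give that as the likely cause, but not as a settled one. The part I can state outright is that roughly one entry in five goes unrecovered and that these entries dominate the dip. As a group they have comparable wild-type expression yet hardly stabilise without Rrp6, which points towards wrong annotation. Still, some may be real CUTs that the caller missed, and sharper ends or adjacent genes could contribute.

Withholding them makes sense either way. Trained on everything, my classifier could learn a 3′ feature that confirmed CUTs do not distinctly show.

I will segment (rrp6Δ + 1)/(wild type + 1), from normalised, replicate-averaged coverage, for roughly twofold or greater elevation. Entries overlapping a call by at least 25% of either length will be my positives. I will profile the others separately, then replot with independently mapped ends and without entries near gene ends.

I will train on confirmed entries and write, "The 3′ dip arises mainly from unconfirmed entries and likely reflects misannotation."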